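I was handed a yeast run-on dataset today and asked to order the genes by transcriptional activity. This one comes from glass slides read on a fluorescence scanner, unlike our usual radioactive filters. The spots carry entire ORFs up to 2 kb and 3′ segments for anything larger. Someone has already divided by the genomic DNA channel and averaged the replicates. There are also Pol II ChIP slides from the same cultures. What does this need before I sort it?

Changing scanners won't remove bias arising during run-on labeling, and merely closing the 2 kb step would leave short genes favored within each design. I'll treat any length decline beyond ChIP's as artifact. After converting both log2 datasets to z-scores over shared genes, I'll fit lowess curves against length, separately for each probe design. I'll then sort on run-on z − (run-on curve − ChIP curve). The evidence comes from a single membrane platform, so I'll inspect my own curves first and leave the values alone if they agree.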